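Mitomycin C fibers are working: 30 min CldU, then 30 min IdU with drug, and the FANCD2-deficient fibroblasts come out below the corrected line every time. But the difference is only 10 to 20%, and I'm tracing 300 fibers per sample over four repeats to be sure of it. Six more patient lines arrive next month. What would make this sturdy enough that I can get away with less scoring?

I'd cut to 100 to 150 fibers per sample and put the effort into widening the difference. With a result that repeats every time, 300 is probably more than you need. Check by randomly subsampling your existing data to 50, 100 and 150 fibers, and keep the smallest number that reliably separates the lines in each repeat.

The effect is probably small because few forks meet a crosslink in 30 minutes, especially as mitomycin C must be reduced before it reacts with DNA. Before the new lines arrive, I'd compare these on your deficient and corrected pair:

1. Add a fork protection arm, my best bet for a bigger difference. Label for 30 minutes each with CldU and IdU, wash, then give 4 mM hydroxyurea for 4 to 5 hours. FANCD2-deficient cells typically fall to ratios around 0.5 to 0.7, while corrected cells stay near 1. Rescue with 50 µM mirin supports MRE11-dependent degradation. This measures a different function, so some patient alleles may behave differently than they do with mitomycin C.
2. If you need the mitomycin C response itself, give crosslinks time to form. After CldU, treat for one hour, wash, and wait 0, 1 or 3 hours before 30 minutes of IdU. The colors won't necessarily touch, so divide median IdU length by median CldU length, with vehicle controls at each gap. The benefit is uncertain for this drug, so adopt a gap only if it widens the separation.
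3. Try three and ten times your current dose, using a fresh aliquot. Choose the dose with the widest separation, since too much will slow both lines.
4. To keep per-fiber ratios, extend the IdU plus drug pulse to 60 minutes instead of adding a gap. Longer tracks break and merge more often, so check that they remain easy to score.

For the panel, run three independent repeats with your reference pair in every batch. Normalize each line to its own untreated ratio, score blind from two slides, and do statistics on the repeat medians. Keep passage and confluence similar, and freeze a bank of the reference pair now.

If you mainly need to classify the lines as Fanconi-like, G2 accumulation by flow cytometry after 48 hours in roughly 10 to 50 nM mitomycin C needs no tracing. You could then save fibers for the interesting lines.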